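Can a cell lose a sorting factor and still export proteins on time? Without AP-1, cargo can leave the Golgi at its usual speed, through apparently unsorted tubules that depend on microtubules. Disrupting microtubules exposes the delay. Any measurement of total output can miss a broken route while another stays open.

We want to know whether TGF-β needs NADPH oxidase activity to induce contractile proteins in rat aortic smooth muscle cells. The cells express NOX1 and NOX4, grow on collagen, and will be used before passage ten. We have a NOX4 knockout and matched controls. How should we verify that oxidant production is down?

Contractile proteins are our total output, and NOX1 could be the open route. Their continued induction might then pass for oxidase independence.

In hepatic stellate cells, deleting NOX4 can erase the TGF-β-induced H₂O₂ increment while NOX1 lifts basal production. NOX1 expression stays level as the shared subunit p22phox rises. Evidence from other laboratories is mixed, and in muscle this remains a possibility to test.

1. Measure H₂O₂ with Amplex Red in both genotypes, with and without 24 hours of TGF-β.
2. Compare rates per milligram of protein per hour, without dividing by vehicle. Suspect another source if knockout output is high and flat.
3. Profile the remaining isoforms, p22phox and the other partners.
4. Apply NOX1 siRNA to knockout and control cells. If NOX1 compensates, the knockout's peroxide and marker induction should both fall.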